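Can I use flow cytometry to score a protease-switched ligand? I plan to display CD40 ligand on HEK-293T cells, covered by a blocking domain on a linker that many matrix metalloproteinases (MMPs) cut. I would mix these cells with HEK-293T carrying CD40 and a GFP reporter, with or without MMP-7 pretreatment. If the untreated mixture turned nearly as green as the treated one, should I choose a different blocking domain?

Best answer: Don't replace it on that evidence. HEK-293T cells make their own MMPs, which can almost fully activate a masked membrane glycoprotein with this sort of linker. Both populations in your tube supply them, whatever instrument reads the signal.

Labs differ in how much of this they see, so measure yours. At equal surface expression, run your undigested construct beside unmasked ligand, mock-transfected cells and a version with a 3C protease linker of the same length. Using mean GFP intensity, calculate leak as (undigested − mock)/(unmasked − mock). Make sure digestion switches each masked version on, because a dead ligand also looks well blocked.

If leak is acceptable, carry on with your cells. If the 3C version leaks too, the blocking domain does need work. If only the MMP version leaks, keep the domain and titrate the inhibitor marimastat through expression and coculture, washing it out before adding MMP-7. Expect some signal to persist. If that is more than you can tolerate, rebuild both populations in cells lacking MMP-2, -11, -15, -16 and -17.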